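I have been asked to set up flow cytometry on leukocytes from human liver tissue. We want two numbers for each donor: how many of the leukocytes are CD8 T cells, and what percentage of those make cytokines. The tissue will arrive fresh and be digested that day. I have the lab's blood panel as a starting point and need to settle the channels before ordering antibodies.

The first thing to change is where CD14 sits. Our blood panel dumps it, but in fresh liver digests it also appears on true CD8 T cells, usually a little under a tenth of the CD56-negative ones and occasionally close to half. They are vigorous cytokine producers. I would be throwing away a different share from every donor, with no reliable way back once CD14 is mixed with other markers in one detector.

So CD14 gets a detector to itself. I will block Fc receptors, take live, lymphocyte-sized CD45+ singlets, select CD3+CD8+ cells negative for CD4, CD19 and CD56, and look at CD14 last. The singlet gate must be tight, because T cells stuck to monocytes also stain for both lineages. HLA-DR cannot replace CD14 in the dump, as these T cells are enriched for it too.

Some labs find few such cells, so I will measure them in our first few preparations against a fluorescence-minus-one control and calculate both readouts with and without them. The totals I report will include them.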